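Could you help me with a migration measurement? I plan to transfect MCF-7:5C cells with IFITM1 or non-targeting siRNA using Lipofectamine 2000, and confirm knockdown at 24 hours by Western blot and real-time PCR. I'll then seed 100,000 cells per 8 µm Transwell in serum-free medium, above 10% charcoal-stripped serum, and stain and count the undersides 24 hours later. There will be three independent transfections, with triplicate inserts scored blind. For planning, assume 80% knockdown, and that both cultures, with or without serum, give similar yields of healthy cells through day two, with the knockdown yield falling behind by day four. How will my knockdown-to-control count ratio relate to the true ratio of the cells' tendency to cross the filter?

A cell in this experiment spends its first day taking up siRNA and losing IFITM1. At about 24 hours it is detached, counted and placed in serum-free medium. Over the next few hours it settles and reattaches, then senses the serum below and may squeeze through a pore. It is fixed about 48 hours after transfection. Knockdown is therefore established when it enters the insert, and siRNA silencing normally lasts well beyond the following day.

The main concern is that a cell deprived of IFITM1 might die or stop dividing, lowering the underside count without any change in motility. To produce an apparent halving of migration, that would have to remove roughly half of the cells that would otherwise be counted. Yet healthy yields are similar through day two, both with serum and without it, which covers the conditions on either side of the filter for the whole assay. The shortfall seen by day four develops after these cells have been fixed, so it cannot subtract from their count.

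A subtler possibility is that the transfer pushes an already weakened cell into death or poor attachment. Control cells undergo the same lipid exposure and detachment, however, so a bias would require a substantial sensitivity specific to the knockdown. Cells that remain healthy even without serum give little reason to expect one, and seeding equal numbers of viable cells removes any small difference from the first day.

The knockdown-to-control count ratio should therefore approximately equal the true ratio of the cells' tendency to cross. A count ratio of 0.5, for example, would mean that cells with 80% knockdown cross about half as readily over those 24 hours. No survival correction is needed, provided that fixation stays at about 48 hours after transfection.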